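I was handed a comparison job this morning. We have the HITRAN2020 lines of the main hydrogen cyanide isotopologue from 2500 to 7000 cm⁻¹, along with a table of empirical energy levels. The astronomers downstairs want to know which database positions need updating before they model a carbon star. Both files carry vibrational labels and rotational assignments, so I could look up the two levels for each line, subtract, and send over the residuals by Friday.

A quick join would report good positions as bad wherever the P/Q/R letter is wrong. That letter sets the upper J, and being off by one moves my prediction by about 2BJ, where B is the rotational constant. Here that means roughly 60 cm⁻¹ at J = 20. A large share of lines can have this fault while their positions, intensities and lower states are sound, so I should identify lines by those three things.

I'll trace the parent list through the reference codes and set aside incomplete assignments. Then I'll pair on exact lower state, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two, at matching temperature and abundance, varying the tolerances to check uniqueness. Where upper labels disagree, I'll take whichever allowed empirical level with J′ = J″ − 1, J″ or J″ + 1 reproduces E″ + ν, and correct branch and parity, keeping the originals.

Only then will I join on labels, with no wavenumber window. The astronomers get separate lists of relabellings, unmatched lines and real position differences, with purely calculated positions marked.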